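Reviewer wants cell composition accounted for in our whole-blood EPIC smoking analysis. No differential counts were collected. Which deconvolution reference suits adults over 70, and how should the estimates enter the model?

I'd use the 12-cell extended reference from Salas and colleagues (2022), FlowSorted.BloodExtended.EPIC. It wasn't built specifically for people over 70, but it separates naive and memory lymphocytes, which shift with both age and smoking. The six-cell IDOL reference in FlowSorted.Blood.EPIC is a good fallback if the rarer subsets come out mostly zero.

1. Estimate proportions from noob-normalized data with estimateCellCounts2 and the matching IDOL probes. EpiDISH also offers a 12-cell reference and is convenient if you only have betas. For EPIC v2, collapse replicate probes and check overlap first.
2. Check that estimates sum to about one and neutrophils are typically 50 to 70%. Flag extreme B-cell fractions, which at this age can indicate undiagnosed chronic lymphocytic leukemia.
3. Enter the proportions as continuous covariates alongside smoking, age, sex and batch, omitting neutrophils to avoid collinearity. Merge near-zero subsets into their parent type, or use the first few principal components of the proportions if your sample is small.
4. Report results with and without adjustment, plus proportions by smoking status, because smoking itself changes composition and adjustment removes that part of its effect.

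As a check, AHRR cg05575921 should remain strongly hypomethylated in current smokers. GPR15 cg19859270 may weaken or persist, as it largely reflects a T-cell subset these references don't resolve.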